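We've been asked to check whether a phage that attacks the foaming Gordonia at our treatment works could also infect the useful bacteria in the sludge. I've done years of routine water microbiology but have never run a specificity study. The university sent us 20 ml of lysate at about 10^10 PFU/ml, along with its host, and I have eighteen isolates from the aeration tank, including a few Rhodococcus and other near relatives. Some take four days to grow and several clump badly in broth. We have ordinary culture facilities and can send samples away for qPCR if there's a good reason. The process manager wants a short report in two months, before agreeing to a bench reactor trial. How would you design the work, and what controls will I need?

I would test all eighteen isolates for plaque formation, then check for phage multiplication in broth with the near relatives and any doubtful results. Allow two weeks to establish lawns, four for testing and two for reporting.

Titre the lysate first and keep it refrigerated. Spot 10 microlitres of tenfold dilutions, from neat to 10^-8, on soft agar lawns in three independent runs. Disperse clumps by vortexing with sterile glass beads, and read slow growers for a week. Include the supplied host, your works' Gordonia, a buffer spot and, ideally, phage-free host filtrate. Record poor lawns as untested. Individual plaques show infection, so report their titre relative to the host's. A zone without plaques on dilution, even a hazy one, may be killing without multiplication, but a phage can also multiply without spreading well enough to form plaques. Record these isolates as undetermined and test them all in broth.

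For broth tests, add about 10^5 PFU/ml to growing cultures and titre the supernatant on the supplied host at the start and on days one, three and seven, which avoids relying on turbidity. Run phage-only, bacteria-only and susceptible-host controls, and do two independent runs in duplicate. A reproducible rise beyond counting error and any change in the phage-only control indicates multiplication. Tenfold is convincing, and smaller rises deserve a repeat. Report such isolates as hosts identified in broth, though this alone does not show that their growth would suffer. You only need qPCR if these counts are ambiguous.

Your isolates will miss most sludge organisms, including nitrifiers, so also compare ammonia removal and oxygen uptake in triplicate aerated sludge jars given live or heat-killed lysate. Word a negative result as no infection detected in the isolates tested under these conditions, and repeat those process measurements in the reactor trial.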